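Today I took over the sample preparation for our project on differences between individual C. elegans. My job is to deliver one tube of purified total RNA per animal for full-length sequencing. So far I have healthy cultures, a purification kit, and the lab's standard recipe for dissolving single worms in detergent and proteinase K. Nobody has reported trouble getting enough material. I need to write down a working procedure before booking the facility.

The decision that matters most is how I open the cuticle. Our recipe involves a warm incubation, which can take RNA from essentially intact to around the middle of the quality scale without lowering the yield. Nucleases probably get time to work during slow lysis, though that explanation is unproven. I cannot even use it for softening, since shearing and a column will not undo the cuts. Bead-milling undigested worms should give me about the same amount in much better condition.

My procedure will be as follows.

1. I will load each mill-compatible tube in advance with a 5 mm RNase-free steel bead and 350 µL of RLT containing 1% beta-mercaptoethanol, so nucleases are inactivated as they escape.
2. I will transfer one washed worm with as little liquid as possible and check that it arrived.
3. Without waiting or heating, I will run the TissueLyser at room temperature for 2 minutes at 20–30 Hz, turn the rack around, and run it again.
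4. I will spin at top speed for 3 minutes and take the supernatant.
5. I will either store that at −80°C or add an equal volume of 70% ethanol and purify by RNeasy, eluting in the minimum allowed volume.

The buffer, bead and settings are provisional, so I will rehearse on three pools of around 30 worms. Each needs fluorometry for quantity and capillary electrophoresis for integrity. I want sharp ribosomal peaks and an RNA Quality Number of 8 or higher. Carcasses or poor recovery would mean milling longer or trying smaller beads, while poor integrity would mean cutting delays and warming.

The support for this approach is limited, and its integrity evidence comes from pools. I must warn the facility that one animal supplies too little RNA for dependable routine checks. I will carry a control pool through the real extraction and inspect each individual's cDNA sizes and gene-body coverage. Otherwise I could mistake 3′ bias for a difference between animals.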